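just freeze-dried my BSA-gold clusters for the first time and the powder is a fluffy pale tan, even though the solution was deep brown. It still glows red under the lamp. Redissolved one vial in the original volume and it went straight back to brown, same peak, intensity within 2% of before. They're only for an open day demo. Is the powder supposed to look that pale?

Yes, a fluffy pale tan powder is normal for freeze-dried BSA-gold clusters. The dried material is mostly protein, full of tiny air spaces that scatter light back out before much of it can be absorbed, much as the foam on a dark beer looks pale. Adding water removes that scattering, so the brown returns. With the same peak and an intensity within 2%, your clusters have come through very well, and there's nothing to change.

Until the open day, keep the vials tightly capped in the dark, in the fridge or freezer, ideally in a jar with some silica gel. Let them reach room temperature before opening, because the powder picks up condensation and can turn sticky. The vial you've already redissolved should keep for a few weeks in the fridge, so it can serve for a rehearsal and as a spare.

For the demo, I'd put a dry vial beside a dissolved one, so that visitors can see two quite different-looking samples give the same red glow. A 365 nm lamp works well inside a box lined with black card, pointing away from people's eyes. Keep white paper and labels out of view, since their brighteners glow blue and compete with the red. If you redissolve a vial in front of people, measure out the water beforehand, run it down the wall and swirl gently, as shaking BSA makes a foam that's slow to clear.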